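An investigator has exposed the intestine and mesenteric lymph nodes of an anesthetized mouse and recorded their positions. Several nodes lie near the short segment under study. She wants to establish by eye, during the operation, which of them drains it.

**What should she inject?** She should place 10 µl of Chinese calligraphy ink beneath the serosa, because it stays confined and marks the draining node within seconds.

**Why would familiar tracers mislead her?** India ink and graphite remain local without visibly draining, falsely suggesting no connection. Evans blue and Chicago blue at 2% spread, exaggerating the territory.

**Can she trust any bottle?** No, the evidence is qualitative and covers one brand per ink. A trial injection in the ileum should leave a tight deposit and darken a lymphatic and node within a minute.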